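# Measuring receptor activation when the surface pool shifts

## Equal total receptor can hide unequal surface receptor

Losing an extracellular matrix protein can change how much receptor sits at the cell surface without changing the total. Compared with a wild-type line, cultured myotubes lacking collagen Q (ColQ) contain normal amounts of the receptor kinase MuSK, but have roughly 40% less at the surface. After stimulation with the ligand neural agrin (10 nM for one hour), their phosphorylated/total MuSK ratio looks normal, yet phosphorylation calculated per surface receptor is substantially higher.

The usual whole-cell phospho/total measurement misses this difference. It counts surface and internal receptors together, although the ligand reaches only the surface pool. An unchanged ratio therefore does not show that activation per accessible receptor is unchanged.

The likely explanation is that ColQ loss leaves fewer surface receptors, each more strongly activated, so the effects nearly cancel. Alternatively, phosphorylation may be set by another difference between the cell lines, such as the supply of the agrin-binding coreceptor LRP4, which is about doubled on the ColQ-deficient surface.

## Report phosphorylation overall and per surface receptor

Alongside the phosphorylation dishes, prepare unstimulated dishes of each genotype, because activation can drive internalization. Label these intact cells with a membrane-impermeable biotinylation reagent, lyse them, capture with streptavidin, and blot for the receptor and any coreceptor. Normalize to a surface loading control such as transferrin receptor, and measure total receptor in the input lysate.

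Express each value relative to control cells. When total receptor is unchanged, divide phospho/total by the surface level. Report phospho/total, the surface level and this corrected value.

Treat the corrected value as an index, since it neither measures phosphorylation of the surface pool itself nor proves direct regulation. It does not replace overall phosphorylation: downstream, agrin-induced acetylcholine receptor clustering is slightly lower in ColQ-deficient myotubes, closer to the uncorrected value.

## When phospho/total is enough

Surface shifts do not always mask an effect. Expressing ColQ in deficient myotubes, or in HEK 293T cells expressing MuSK and LRP4, clearly lowers agrin-induced phospho/total, and correction only enlarges the drop. Whether masking occurs with other receptors or matrix proteins isn't established.

In another system, compare surface/total receptor between unstimulated control and perturbed cells. If the fractions match within error, the correction changes little and phospho/total is adequate.

By default, when you perturb a matrix protein and study a receptor activated at the surface, include the surface-labeling dishes and report phosphorylation both ways before concluding that activation is unchanged.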